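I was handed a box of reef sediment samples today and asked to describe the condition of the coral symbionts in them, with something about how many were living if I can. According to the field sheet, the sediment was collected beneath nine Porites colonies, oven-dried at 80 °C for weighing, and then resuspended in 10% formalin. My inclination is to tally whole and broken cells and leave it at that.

Symbiodiniaceae reportedly keep excluding trypan blue after 10% formalin if they were alive when it was added. Had this sediment been fixed fresh, I would stain it alongside fixed controls, since shape alone can pass dead cells as living. But these samples went through the oven first. The cells were already dead at fixation, so staining cannot recover their state on the reef. I will make my planned tally, report whole/(whole + broken) as intactness after drying, and explain that viability cannot be determined from this box.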